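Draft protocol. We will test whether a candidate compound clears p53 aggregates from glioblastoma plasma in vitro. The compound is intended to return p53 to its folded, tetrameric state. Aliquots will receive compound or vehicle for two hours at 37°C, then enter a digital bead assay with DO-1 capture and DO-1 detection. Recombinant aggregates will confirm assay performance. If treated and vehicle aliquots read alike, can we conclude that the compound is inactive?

Comments. Both the starting material and the desired product contain multiple identical chains. A readout that asks only whether a site recurs within a particle can respond to both, so converting one into the other need not lower it. Normal complexes already in the sample would blunt any change further.

This pair gives nearly as much signal in control plasma as in patient plasma, probably owing to native p53 dimers and tetramers. Even making a patient's sample entirely normal might scarcely move the reading. An unchanged result could therefore lead you to drop a working compound. The readout should depend on unfolding, so revise as follows.

1. Keep DO-1 capture and add biotinylated PAb240 as a candidate detector, starting at 0.3 µg/mL. Its epitope is concealed in folded p53.
2. Before testing the compound, compare both detectors on at least ten patient plasmas and ten identically collected controls.
3. Select for separation of the groups, with controls near the blank. Expect this to favour PAb240, even though recombinant aggregates favour DO-1.
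4. Run the compound experiment with the selected pair. Since PAb240 can also bind unfolded monomers, check any apparent clearance by pull-down and super-resolution imaging with the same antibodies.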